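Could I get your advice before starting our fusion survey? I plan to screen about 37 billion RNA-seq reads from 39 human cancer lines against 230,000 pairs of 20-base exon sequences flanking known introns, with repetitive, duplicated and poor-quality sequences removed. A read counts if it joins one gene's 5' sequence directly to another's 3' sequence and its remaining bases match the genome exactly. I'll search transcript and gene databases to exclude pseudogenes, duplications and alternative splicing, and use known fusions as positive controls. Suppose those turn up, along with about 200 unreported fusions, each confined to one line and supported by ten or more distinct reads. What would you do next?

I would first ask whether a search this large could produce hits by chance. Combining 230,000 donors with 230,000 acceptors gives about 5 × 10^10 junctions, and the reads offer roughly 2 × 10^12 positions, assuming 100-base reads. Against about 10^24 possible 40-base sequences, that predicts roughly 0.1 random matches. Real genomes are repetitive, but your filters and exact matching of the remaining bases address that.

Next I wonder about chimeras formed during library preparation. With nearly a billion reads per line there will be many, but they should seldom join exactly at two splice boundaries, let alone at the same junction in ten distinct reads from just one line. They are unlikely to explain much of the list.

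Transcriptional read-through between neighbouring genes does give exact junctions. It tends to recur across lines, so confinement to one argues against it dominating, although I would flag adjacent genes on the same strand. Meanwhile, 200 fusions across 39 lines is about five per line, which is quite plausible for rearranged cancer genomes.

I would treat these as mostly real fusion transcripts and move to validation. I would rank them by read support, reading frame and retained domains, then run junction-spanning RT-PCR and Sanger sequencing on fresh RNA, with other lines as negatives. Including a random subset would estimate the overall confirmation rate. Genome sequencing, breakpoint PCR or FISH would then establish which reflect DNA rearrangements, and I would search tumour data for the best candidates before testing their function.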